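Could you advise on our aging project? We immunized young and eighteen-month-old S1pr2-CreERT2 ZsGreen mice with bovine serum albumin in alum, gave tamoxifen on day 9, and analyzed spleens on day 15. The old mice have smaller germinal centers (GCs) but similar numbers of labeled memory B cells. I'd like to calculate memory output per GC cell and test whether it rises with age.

Your numerator needs fixing first. It includes activated B cells that turned on S1pr2 and became memory outside GCs, possibly half the count. If that route persists while GCs shrink, your ratio rises without any gain in GC efficiency. It also operates late, so rescheduling tamoxifen won't help.

1. For now, reanalyze labeled IgM⁻ IgD⁻ cells and report switched output only, as this omits roughly half of GC-derived memory. Skip albumin bait, which may favor GC-independent cells.
2. For the full answer, age mice that additionally carry the division reporter Vav-tTA plus Col1a1-tetO-H2B-mCherry.
3. Repeat your schedule, adding 2 mg intraperitoneal doxycycline on day 6 and six days of drinking water containing 1 g/L doxycycline and 5% sucrose.
4. Define mCherry-high by each mouse's follicular cells and mCherry-low by its GC cells. Divide the number of labeled mCherry-low memory cells by the number of labeled GC cells.
5. Test the separation at both ages, since other groups' results are inconsistent and division only approximates origin. GC cells should be almost uniformly low, and low memory should be more mutated than high memory.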